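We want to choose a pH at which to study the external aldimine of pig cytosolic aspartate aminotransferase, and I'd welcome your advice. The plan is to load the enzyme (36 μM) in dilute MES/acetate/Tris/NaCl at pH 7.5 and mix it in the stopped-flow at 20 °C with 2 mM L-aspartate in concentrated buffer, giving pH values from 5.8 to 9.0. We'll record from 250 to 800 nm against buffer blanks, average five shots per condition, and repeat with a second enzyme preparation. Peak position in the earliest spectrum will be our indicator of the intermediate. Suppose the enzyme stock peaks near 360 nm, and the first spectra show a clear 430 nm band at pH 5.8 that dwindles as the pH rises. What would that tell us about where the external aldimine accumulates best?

A protonated external aldimine absorbs near 430 nm, but so does the protonated internal aldimine of the resting enzyme. Its pKa is roughly 6.3, somewhat higher with anions bound, and the unprotonated form gives your 360 nm stock peak. Jumping to pH 5.8 will therefore convert roughly three quarters or more of the free enzyme to a 430 nm species almost instantly, with progressively less at higher pH. That is your whole pattern, with no aspartate required, and buffer blanks won't remove it.

Nor can you assume that substrate has captured all the enzyme. Aspartate at 2 mM is not saturating, especially at low pH, and enzyme that does react can move on to the 330 nm pyridoxamine form within milliseconds.

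Repeat each pH jump without aspartate and compare full, time-resolved spectra at several substrate concentrations. 2-Methylaspartate, which stops at the external aldimine, would provide a useful reference.

As planned, the result would not tell you where the external aldimine accumulates best. It would most likely be a titration of the resting cofactor, so don't choose pH 5.8 on that basis.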